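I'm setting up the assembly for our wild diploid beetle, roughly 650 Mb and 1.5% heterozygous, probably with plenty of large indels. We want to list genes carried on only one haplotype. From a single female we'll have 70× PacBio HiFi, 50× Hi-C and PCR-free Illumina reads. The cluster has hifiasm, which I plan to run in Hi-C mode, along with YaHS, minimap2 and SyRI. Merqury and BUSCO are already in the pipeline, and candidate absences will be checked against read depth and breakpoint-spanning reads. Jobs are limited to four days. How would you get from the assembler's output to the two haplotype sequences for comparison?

A gene present on one homologue starts with about 35× HiFi coverage, which is ample, and 1.5% heterozygosity gives hifiasm plenty of variants for phasing. With a single female, there are no extra haplotypes from pooling and, assuming the usual XX system, no X-versus-Y differences to confuse the list. The question is where that gene might go missing afterwards.

Hifiasm should place it in either the hap1 or hap2 contig graph, so those are the files to convert to FASTA. The primary assembly would lose much of the distinction you want. I would not add purging, which can delete real duplicated sequence, or short-read polishing, which can overwrite one allele with the other.

At scaffolding, combining both sets would make many Hi-C reads map ambiguously, while ordering one haplotype against the other would impose its structure. Scaffolding each independently avoids both. Reads from the other homologue will still map, which can blur an inversion's orientation, but scaffolding does not remove gene sequence. It can leave a gene on an unplaced contig, though, and SyRI's chromosome-to-chromosome comparison would never see it.

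A gene might also look absent because it falls in a gap, or because both alleles were assigned to one haplotype. Your planned checks address this, since a true one-haplotype insertion should show roughly half depth and reads spanning the empty site. Merqury and BUSCO will expose broader imbalance. Phase switches along a chromosome may change which haplotype gets the label, but not whether the gene is hemizygous. Four days should be comfortable for a genome this size on a reasonable multicore node, with stages submitted separately.

So take hap1 and hap2 as they come, map the Hi-C reads to each separately, and scaffold each with YaHS. Pair and orient the homologous chromosomes with minimap2, then give their alignment to SyRI. Keep the unplaced contigs in both final sets for annotation and gene searches, and send the candidates through the validation you already have.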